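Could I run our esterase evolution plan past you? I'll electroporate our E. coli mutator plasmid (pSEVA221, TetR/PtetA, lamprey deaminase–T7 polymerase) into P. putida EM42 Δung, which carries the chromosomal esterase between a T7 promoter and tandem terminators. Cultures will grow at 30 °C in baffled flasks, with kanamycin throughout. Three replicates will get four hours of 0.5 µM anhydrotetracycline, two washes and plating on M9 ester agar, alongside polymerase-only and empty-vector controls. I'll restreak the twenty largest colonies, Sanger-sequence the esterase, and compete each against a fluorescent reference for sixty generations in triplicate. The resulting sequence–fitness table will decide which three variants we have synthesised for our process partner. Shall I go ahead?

Let's follow one colony through to its row in the final table. The mutagenesis looks reasonable: the T7 promoter directs the deaminase to the esterase, deleting ung preserves the edits, and the terminators limit spread downstream. We will mostly get C-to-T and G-to-A changes, which narrows the search without making the winners false. Kanamycin keeps the plasmid in place, and the washes remove most of the inducer.

However, the colony we sequence still carries the mutator, and kanamycin keeps it there through all sixty generations of competition. We cannot assume that a TetR/PtetA switch built for E. coli shuts tightly in P. putida, although some do and results vary from lab to lab. Washing does nothing about basal expression, and with the target promoter intact and uracil repair disabled, even modest leakage could keep editing the esterase. We would then assign the fitness of a changing population to a sequence read beforehand. The polymerase-only and empty-vector controls cannot expose this, because neither has the deaminase.

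Each isolate also brings its own chromosome. Picking the largest colonies enriches for any off-target or spontaneous change that improves uptake, tolerance or use of the hydrolysis products. The fluorescent reference shares none of these, and all three competitions would inherit them, so a misleading ranking could look very reproducible. Your partner receives only the esterase sequence.

Curing the plasmid would stop further editing, but it would leave those background changes. It would also remove the T7 polymerase, which may be what expresses the esterase.

I would go ahead through selection and sequencing, with one change before the competitions: rebuild each distinct allele, alongside wild type, in a fresh, mutator-free background matching the reference, at one chromosomal site under the same host-recognised promoter. I can't say how leaky your construct is, but I am fairly confident that ranking the original isolates risks sending the wrong three variants for synthesis.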